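When the rewards on two buttons swap, people keep pressing their old favourite. Count choices of the lower-valued button as exploration, and the most habit-bound players look the most adventurous. Any score fed by a second trait flatters whoever has more of that trait.

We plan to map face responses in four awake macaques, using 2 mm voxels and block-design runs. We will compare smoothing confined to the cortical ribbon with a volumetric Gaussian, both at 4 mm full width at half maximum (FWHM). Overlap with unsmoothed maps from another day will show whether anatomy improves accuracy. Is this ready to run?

Not yet. Overlap stands in for accuracy as button presses did for exploration, and the second trait is light smoothing. These voxels are about as thick as the cortex, so the confined smoother has few neighbours to average, even at equal FWHM. Suspect that it will win by doing less, and check before crediting anatomy.

1. Include no smoothing and several widths of each method.
2. Smooth repeated draws of unit-variance white noise on each animal's grid and graph. The effective number of voxels averaged is N = 1/output variance.
3. Add a narrower Gaussian with the same median gray matter N, and check residual variance in the real data.
4. Credit anatomy only for an advantage at matched N, and report whether either method beats no smoothing.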